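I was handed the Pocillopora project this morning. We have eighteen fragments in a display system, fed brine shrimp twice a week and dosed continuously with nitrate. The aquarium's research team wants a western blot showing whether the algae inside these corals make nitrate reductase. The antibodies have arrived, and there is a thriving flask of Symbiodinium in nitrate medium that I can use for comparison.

My instinct is to sample tank and flask today, but both could come up blank while using nitrate perfectly well. These algae build up the enzyme when nitrate returns after starvation, so I need to create that moment.

I'll stop feeding for two weeks, hold the fragments in nitrogen-depleted seawater for 24 hours, then add 50 μM nitrate with the lights on. I'll sample at zero, three and six hours and extract promptly, using freshly isolated symbionts for a stronger signal. At best I expect a modest band at three hours that then fades. Evidence in corals is thin, so I'll pilot this first. Plain seawater can give a band too, which rules it out as a dependable negative.

The flask needs preparation as well. It gets four days without nitrogen, then 500 μM nitrate in the light, with no ammonium and harvests at three and six hours. That extract and purified plant enzyme will be my positive controls.

I'll divide the background-corrected 110 kDa band by cytochrome f and report it only as protein abundance.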